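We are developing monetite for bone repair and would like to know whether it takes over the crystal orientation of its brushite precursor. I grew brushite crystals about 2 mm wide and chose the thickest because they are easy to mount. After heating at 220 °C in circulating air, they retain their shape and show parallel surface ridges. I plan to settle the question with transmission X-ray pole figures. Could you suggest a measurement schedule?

Add a batch that is ground before heating, because the thick crystals alone could mislead you. In gypsum, pieces just 1–2 mm across keep their shape and aligned surfaces while their interiors become randomly oriented. The likely reason is dissolution and reprecipitation in water that cannot get out, however well the oven circulates. Micrometre grains retain orientation. Whether brushite behaves likewise needs its own test.

Start by gently grinding fresh crystals through a 35 µm sieve and confirming that they are still brushite. Heat a thin, open layer beside some intact crystals, then verify monetite by powder diffraction.

Next, transfer the fines from absolute ethanol to carbon-coated TEM grids. Collect short electron diffraction exposures across several grains, repeating one to check for beam damage. Single-crystal monetite spots throughout a formerly single grain support inheritance.

Finally, collect your pole figures over 360° in 5° steps, and inspect a partly converted crystal in transmitted light for cavities and disordered growth. Flat pole figures alongside oriented fine grains would suggest a size effect, which you should confirm using one technique across several thicknesses.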